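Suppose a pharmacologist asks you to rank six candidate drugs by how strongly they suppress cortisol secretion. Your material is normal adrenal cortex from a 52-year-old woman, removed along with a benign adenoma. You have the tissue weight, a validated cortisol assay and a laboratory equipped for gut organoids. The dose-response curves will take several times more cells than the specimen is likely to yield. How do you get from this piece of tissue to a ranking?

A rushed schedule would count on cells that never arrive, because it would assume steady expansion in Matrigel domes. Embedded adult adrenocortical cells tend to grow adherently, and you can lose most at passaging. They divide little and build organoids by gathering together, which gel probably obstructs.

So let them float. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, wash twice with PBS, and seed about 30,000 dissociated cells per well without matrix. Use supplemented advanced DMEM/F-12 organoid medium containing WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10. Feed every three days, keeping the aggregates.

Now work backwards from your drug plates. Growth drops sharply after passage three, so start enough wells to dose by then. At each passage, divide cells recovered by cells seeded to choose the split. Confirm that ACTH raises cortisol before you rank anything.

This advice rests on one laboratory's experience. Should your assay require a gel, try a spare aliquot and compare recovery after passaging.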